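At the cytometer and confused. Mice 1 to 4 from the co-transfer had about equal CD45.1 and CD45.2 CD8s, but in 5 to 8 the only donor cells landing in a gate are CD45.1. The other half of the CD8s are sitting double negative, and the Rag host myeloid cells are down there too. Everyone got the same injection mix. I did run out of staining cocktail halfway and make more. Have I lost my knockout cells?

Your knockouts are almost certainly there, and the second cocktail probably lacked anti-CD45.2. The host myeloid cells should be CD45.2 positive too, so this is a staining failure.

Add anti-CD45.2 at your usual dilution to what's left of samples 5 to 8, stain for 20 minutes at 4°C, wash and rerun. Try one first if they're fixed. Meanwhile, rerun a little of sample 1. If its CD45.2 has vanished too, check the laser and detector settings.

If you can't restain, count the CD45.1-negative cells within live CD3+ CD8+ singlets as knockouts, since Rag hosts have no mature T cells. Check that this gate matches the CD45.2 result in mice 1 to 4, then apply it to all eight.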